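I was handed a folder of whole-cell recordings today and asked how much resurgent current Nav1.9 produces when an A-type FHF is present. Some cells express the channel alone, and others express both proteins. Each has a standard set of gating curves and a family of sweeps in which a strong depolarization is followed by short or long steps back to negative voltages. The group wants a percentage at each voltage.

I first need to decide which part of the sweep answers the question. The tail is almost immediate, and the resurgent hump should peak around 2 ms. Anything that creeps up over tens of milliseconds and stays, even with the channel alone, is a different current. An unrestricted peak search might pick it. Zeroing on the end of the sweep would deduct its later growth from my signal.

So I'll overlay normalized traces and fix two cursors, one where control tails are mostly over (4 ms, or earlier if possible) and one ahead of the slow climb. My percentage will be 100 times the largest leak-subtracted inward current between them, divided by the transient peak near −30 mV. I won't subtract anything late. I should confirm the timing in these files, since temperature and solutions may change it.

The lasting current gets its own graph. Window current is the likely explanation, though unproven, and I'll see whether it follows activation(V) × availability(V) × (V − Erev), calculated separately for each condition.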